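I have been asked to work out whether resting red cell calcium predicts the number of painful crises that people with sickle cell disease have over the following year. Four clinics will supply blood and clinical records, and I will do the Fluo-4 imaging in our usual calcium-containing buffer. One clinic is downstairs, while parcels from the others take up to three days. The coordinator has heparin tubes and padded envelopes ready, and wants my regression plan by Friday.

First I must change the kits to citrate-phosphate-dextrose-adenine (CPDA) tubes shipped at 4°C. In warm heparin, cells burn through their glucose, lose ATP and become leaky to calcium. My predictor would partly measure time in the mail, and any difference in crisis rates between clinics could pass for a calcium effect. Warm EDTA would fail as well. I need not worry that citrate binds calcium, since chelation barely alters the fresh baseline in our buffer. Fuel and sound membranes appear to matter more.

This is what I need to arrange.

1. Every clinic will fill CPDA tubes to the nominal volume. Plain citrate will not do, as it has no glucose or adenine.
2. Staff will refrigerate the whole blood promptly and send it quickly, separated from the cold packs so it cannot freeze. CPDA gives me some cover if a box warms up.
3. Each box will include healthy blood handled identically.
4. I will wash and load in buffer with glucose and calcium. Returning calcium can briefly overload the cells, so I will run a time course and fix my reading time on the plateau.
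5. I will calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. The cells that burst could be the very ones I care about.
6. Before enrollment, I will measure local patient and control blood fresh and after 24, 48 and 72 hours of chilled storage with intermittent shaking. I will divide each reading by its donor's fresh value and allow only delays whose drift is small beside the differences I hope to detect.

That pilot is essential, because the support comes from a little healthy blood, findings vary between laboratories, and sickle cells may deteriorate faster. If the signal is unstable, we will measure at the clinics or bring patients here. Then I can fit the regression.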